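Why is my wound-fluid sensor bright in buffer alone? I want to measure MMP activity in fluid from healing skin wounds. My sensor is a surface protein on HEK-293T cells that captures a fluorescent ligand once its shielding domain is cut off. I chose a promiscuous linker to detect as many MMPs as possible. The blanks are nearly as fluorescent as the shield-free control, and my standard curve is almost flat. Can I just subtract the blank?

Subtraction cannot recover sensor that has already been used up. Your cells express five of the enzymes you hope to detect, namely MMP-2, -11, -15, -16 and -17, and may trigger almost all the sensor before it meets a sample.

Not every lab finds this, so test it with a control whose linker is equally long but cut by 3C protease. Two bright blanks implicate the shield. A dark 3C blank implicates cellular cleavage.

For cleavage, the fix is to house the sensor in cells knocked out for those five genes. Deliver Cas9 and three guides per gene by electroporation, isolate single-cell clones, sequence each target, and confirm normal production of the shield-free protein. This takes weeks at least.

Marimastat is a weak substitute. It generally leaves some background, and any carryover would inhibit the wound enzymes you are measuring.

Before using real samples, calculate (blank − mock)/(shield-free − mock) from expression-normalized fluorescence. Look for agreement with the 3C control and a nearly full response to purified MMP.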